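**Establishing resting values**

Whatever makes a living process measurable may also change it. If every sample gets that treatment, repetition reproduces the change.

Fly anatomists reveal neurons with genetic driver lines. A line can apparently shorten the branches it labels, possibly through toxicity, so brain after brain shows the same misleadingly small cell. Its normal reach has to be confirmed with an independent driver or electron microscopy.

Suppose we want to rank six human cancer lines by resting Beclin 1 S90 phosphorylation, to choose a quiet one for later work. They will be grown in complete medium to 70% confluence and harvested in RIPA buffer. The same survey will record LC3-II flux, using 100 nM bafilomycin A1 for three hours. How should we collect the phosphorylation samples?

Sharing flux lysates would expose every sample to an active agent before we called its state normal. Bafilomycin corresponds to the driver, and phosphorylation to branch length. The direction is a separate fact: this treatment raises phospho-S90 in fed cells, probably through reactive oxygen species. Resting values would read high, and if lines differ in drug sensitivity, we could reject the quietest.

The anatomist needs another way to see the cell, whereas our antibody works without the drug.

1. Plate paired wells of each line, and give one bafilomycin and the other vehicle.
2. Rank the lines by phospho-S90 over total Beclin 1, using vehicle wells only.
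3. Report the treated-to-vehicle ratio separately, as the drug effect.
4. Estimate flux as loading-normalized LC3-II with bafilomycin minus that without.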